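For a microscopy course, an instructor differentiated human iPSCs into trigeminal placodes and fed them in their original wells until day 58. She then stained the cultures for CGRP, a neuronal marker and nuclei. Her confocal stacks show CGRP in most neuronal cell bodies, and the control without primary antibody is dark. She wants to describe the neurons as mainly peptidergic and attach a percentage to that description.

Start with how a neuron comes to stain for CGRP. Young placode-derived cells express it whichever fate they will adopt. Continued expression appears to depend on the neighboring flat cells. A positive stain can therefore mislead when it is taken early and the placodes are then isolated, because that CGRP later disappears.

These cultures stayed in their original wells through day 58. The neurons never left their neighbors and were mature when stained, so the instructor's ordinary reading holds.

The calculation follows from what each label marks. Nuclei include supporting cells, so the denominator must come from the neuronal marker. Let N be the number of cell bodies carrying that marker, and let C be the number of those that also contain CGRP. Then:

**Peptidergic percentage = 100 × C / N.**

She should count randomly chosen fields through the full stack, since unpassaged cultures grow thick. The result describes the neurons within a mixed well. She can report it as planned, while any claim about secretion would require a release assay.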